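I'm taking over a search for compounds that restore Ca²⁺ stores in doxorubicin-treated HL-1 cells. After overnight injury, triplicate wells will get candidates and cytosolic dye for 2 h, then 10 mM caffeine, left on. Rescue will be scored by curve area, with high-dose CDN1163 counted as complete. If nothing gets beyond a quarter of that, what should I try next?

When everything falls short of one benchmark, I should examine the benchmark. A drug that enlarges a readout in two ways will outscore drugs that do only the desired thing. My area rewards both fuller stores and sluggish Ca²⁺ removal, so a candidate could restore loading entirely and still seem to fail.

In uninjured HL-1 cells, CDN1163 lifts the peak but also extends half-decay from about 3 s to 50 s as the dose rises, possibly via the Na⁺/Ca²⁺ exchanger. Other activators keep it at 3–5 s. I'll need to verify that after doxorubicin.

Before raising any doses, then, I'd stop calling CDN1163 complete rescue. I'd rescore peak minus baseline against same-plate injured vehicle wells, with uninjured wells showing what normal is. I'd measure half-decay everywhere, tentatively flag anything beyond twice vehicle, and pursue candidates that raise the peak without a flag.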